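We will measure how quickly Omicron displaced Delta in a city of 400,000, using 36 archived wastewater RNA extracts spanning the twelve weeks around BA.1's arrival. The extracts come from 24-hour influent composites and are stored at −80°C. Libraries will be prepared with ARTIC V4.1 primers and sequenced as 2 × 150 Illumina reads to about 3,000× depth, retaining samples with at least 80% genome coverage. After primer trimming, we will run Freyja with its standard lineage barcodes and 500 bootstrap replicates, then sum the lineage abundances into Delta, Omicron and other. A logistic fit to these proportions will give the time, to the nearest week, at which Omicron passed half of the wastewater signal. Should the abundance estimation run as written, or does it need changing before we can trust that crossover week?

The crossover should be hard to move because the takeover is steep. Taking a typical BA.1 advantage over Delta of 0.3 per day in log odds, Omicron goes from 10% to 90% in about 15 days. Your three samples a week, if evenly spaced, put about six points on that rise.

My first concern would be unequal amplification of the two lineages. A constant twofold bias would shift the midpoint by ln(2)/0.3, or a little over two days, and a full week would take about eightfold. Even at a slower 0.2 per day it would take fourfold. Individual amplicons can be that biased, but V4.1 was designed to repair the BA.1 dropouts, and Freyja draws on dozens of distinguishing sites across the genome, so an overall bias that large is unlikely. Differences in shedding would matter for infections, but you have defined the endpoint as wastewater signal.

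Next is sampling noise. At 3,000×, read sampling contributes about one percentage point per site near the midpoint, but that leaves out how few RNA molecules may have started the PCR. If only 20 templates seeded an amplicon, its error would be about 11 points, equivalent to a day and a half, before averaging over amplicons and dates. Freyja's bootstrap intervals may therefore be too narrow while the week remains well determined. Degradation at −80°C should affect both lineages similarly, and your coverage filter removes the worst extracts. It would have to remove most of the transition samples to leave the midpoint unconstrained, and nothing you describe suggests that.

Could the barcodes misassign the mixture? Confusion among sublineages disappears when you sum them. Some signal could go to Delta/Omicron recombinants, but even losing a fifth of Omicron to "other" at the true midpoint would move the crossing by only a day or two. Delta and BA.1 are far enough apart to make this an easy mixture to resolve.

Run the abundance estimation as written. I am confident it will locate the crossover to within a few days, which is adequate for the weekly resolution you want.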